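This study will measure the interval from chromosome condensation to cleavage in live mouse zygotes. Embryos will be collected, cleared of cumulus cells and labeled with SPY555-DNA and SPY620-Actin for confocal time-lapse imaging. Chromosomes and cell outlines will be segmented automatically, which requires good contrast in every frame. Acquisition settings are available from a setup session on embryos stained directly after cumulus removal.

The setup embryos still had their zona pellucida. Although these dyes are small, removing the zona is reported to strengthen labeling greatly, so we will remove it before considering more dye or light, either of which can disturb division.

Zygotes will be watched in acid Tyrode's, retrieved as the zona dissolves and washed immediately through several KSOM drops. Staining will last 1.5 hours in 500 µL KSOM without oil (SPY555-DNA 1:1,000, SPY620-Actin 1:2,000, 37°C, humidified 5% CO₂). Imaging medium will contain each dye at 1:1,500 and be covered with oil after transfer.

The existing settings may saturate these embryos and will be replaced using a zona-free pilot, with headroom for condensed chromosomes.

Because the benefit rests on one laboratory's qualitative observation, we will image intact and zona-free siblings at identical, unsaturated settings. Gain per channel will be calculated as (zona-free intensity − background) / (intact intensity − background) and treated as a preparation effect. Mitotic timing and cleavage will be checked against unstained controls, both intact and zona-free.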